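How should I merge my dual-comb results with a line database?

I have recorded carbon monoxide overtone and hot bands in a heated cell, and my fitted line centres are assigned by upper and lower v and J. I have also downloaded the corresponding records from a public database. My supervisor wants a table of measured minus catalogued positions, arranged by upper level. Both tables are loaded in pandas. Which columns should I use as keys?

Best answer: Database records are usually converted from a parent list, with upper J encoded in a branch letter. That letter can be wrong on many lines whose positions, intensities and lower states are intact, so merging on quantum numbers can pair different transitions.

First trace the parent through the reference codes. Match to it on exact lower assignment, wavenumber (try 0.005 cm⁻¹) and intensity (within twofold), ignoring branch and upper J. Count the disagreements, since your download may have none. Repair each by finding which trusted upper level equals E″ + ν, then merge on corrected quantum numbers.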